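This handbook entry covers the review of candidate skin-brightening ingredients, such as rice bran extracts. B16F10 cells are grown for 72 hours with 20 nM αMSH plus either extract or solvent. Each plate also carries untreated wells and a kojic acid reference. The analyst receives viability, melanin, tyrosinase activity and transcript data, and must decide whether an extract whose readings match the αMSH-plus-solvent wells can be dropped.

1. Check what the extract had to act on. Flat results can mislead when stimulants are sought in unstimulated monocultures, because keratinocyte signals are missing and an amplifier needs a trace of αMSH to show itself. Here the aim is inhibition and every extract well already contains 20 nM αMSH, so the ordinary reading applies and no low-dose arm is needed.
2. Confirm that αMSH raised melanin above untreated wells and that kojic acid reduced the rise. This shows that the plate could detect inhibition.
3. Exclude toxic doses, because cell loss can imitate brightening.
4. Subtract extract blanks from melanin readings at 405 nm and L-DOPA oxidation readings at 475 nm, then normalize to protein. Extract colour could otherwise hide a decrease.
5. Compare each dose with αMSH plus solvent, using 2^(−ΔΔCt) for transcripts, since those wells differ only by the extract.
6. Drop the extract if independent repeats show no reduction. Record that it did not inhibit αMSH-stimulated melanogenesis at the doses tested, which is the question this assay answers.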